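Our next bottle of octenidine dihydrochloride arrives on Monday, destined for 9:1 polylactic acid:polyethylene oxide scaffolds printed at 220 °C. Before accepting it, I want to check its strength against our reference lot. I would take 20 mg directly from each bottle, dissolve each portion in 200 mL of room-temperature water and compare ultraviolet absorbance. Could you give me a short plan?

Dissolve both accurately weighed powders completely in water, just as you propose. Water becomes a poor choice when measuring releasable drug from the finished scaffolds, which shed almost none into it but nearly all into 2 wt% Tween 20 surfactant over three days. Your samples are unheated salt with no polymer present, and that dissolves in water.

Dilute both solutions twentyfold and read them at 280 nm against water. Divide each absorbance by the mass weighed, and accept the bottle if the new-to-reference ratio meets your specification.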